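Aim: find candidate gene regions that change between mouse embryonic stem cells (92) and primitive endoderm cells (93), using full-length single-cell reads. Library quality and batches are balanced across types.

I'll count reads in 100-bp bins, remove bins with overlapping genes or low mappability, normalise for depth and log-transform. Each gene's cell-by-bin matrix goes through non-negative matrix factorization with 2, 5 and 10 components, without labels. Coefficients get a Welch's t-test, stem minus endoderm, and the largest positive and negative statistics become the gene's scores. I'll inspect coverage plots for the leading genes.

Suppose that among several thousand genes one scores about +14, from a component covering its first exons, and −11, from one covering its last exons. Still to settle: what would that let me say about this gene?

Let's sketch the gene from left to right. The component over its first exons is stronger in stem cells, and the one over its last exons is stronger in endoderm. A simple change in overall expression would push both the same way, so large opposite scores suggest that the shape of coverage changes.

Now we follow a cell through dissociation, waiting, sorting and lysis. If endoderm cells suffered more, their RNA could fragment, and oligo-dT priming would then favour the last exons. That would give exactly these signs. But it would have to affect most endoderm cells and would tilt many long transcripts together. With balanced quality and batches, and one gene standing out among thousands, that is unlikely. A brief stress response is also a poor explanation for such a strong reciprocal change, unless this turns out to be an immediate-early gene.

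We should also ask whether the factorization has merely split one coverage profile into two compensating pieces. To reach +14 and −11, that split would have to track cell type closely, despite being fitted without labels. Real coverage differences are much likelier, and the planned plots will show them, even if the scores came from different component numbers.

We can therefore call this a strong candidate for differential transcript usage, with relatively more 5′ coverage in stem cells and more 3′ coverage in endoderm. A downstream promoter in endoderm or earlier polyadenylation in stem cells could explain it. Naming the isoforms, or calling them unannotated, needs junction reads, comparison with the annotation and ideally RACE or long reads.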